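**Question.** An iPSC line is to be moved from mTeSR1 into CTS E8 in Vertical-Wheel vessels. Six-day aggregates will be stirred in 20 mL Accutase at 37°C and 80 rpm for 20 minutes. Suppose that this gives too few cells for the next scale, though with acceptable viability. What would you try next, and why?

**Model answer.** Yield is being assessed only after handling, which can remove a susceptible portion unnoticed and make the starting amount seem small. Soil minerals likewise appear carbon-poor when rinsing out salt also flushes away carbon.

Here lysed cells would be absent from both the count and the viability figure, so a failed harvest could pass for weak growth. Following a medium change, losses of 30–70% can coexist with viability over 80%.

I would first measure recovery against a suspended 3 mL pre-harvest sample, digested for 20 minutes with only flicking and final trituration. A much better yield per millilitre would implicate shear, so shorter digestion alone might not help. I would then compare slower stirring, tube dissociation and Pluronic during culture, all unproven, retaining mTeSR1 meanwhile.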